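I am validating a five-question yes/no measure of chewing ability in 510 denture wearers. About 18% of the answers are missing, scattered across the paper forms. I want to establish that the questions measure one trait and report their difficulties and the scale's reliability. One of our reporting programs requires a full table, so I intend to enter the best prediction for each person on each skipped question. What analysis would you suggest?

Run the validation on the observed answers alone, fitting a Rasch model by marginal maximum likelihood and computing scalability H from pairwise tables. Report difficulties and reliability from that fit, expecting the gaps to lower reliability.

Best predictions lack the chance variation the model expects. The Q1 test, which compares observed and expected counts within score groups, reads this as misfit even after re-estimation. A valid scale could easily fail as often as it passes.

For the reporting program, estimate ability θ and difficulty δ, calculate p = 1/(1 + exp(δ − θ)), and enter yes when a fresh uniform random number between 0 and 1 falls below p. This keeps false rejection near its nominal level. Do it only for people who answered at least three questions. Retain the others, unfilled, in the main analysis.

Check fit among complete responders too. Finally, since error rates depend on design and software, simulate from your model, remove 18% of answers both randomly and more often among poor chewers, and compare the full analysis before and after removal.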